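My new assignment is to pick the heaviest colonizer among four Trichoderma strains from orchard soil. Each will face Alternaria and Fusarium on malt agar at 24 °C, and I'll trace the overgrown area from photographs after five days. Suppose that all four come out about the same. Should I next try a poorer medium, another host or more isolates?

All three options keep the same readout, a flat picture of a layered object. Such pictures give thin and thick growth the same credit, and give covered growth none. My strains could be spreading equally while differing in density, or in how much they grow along the agar below the pathogen. I'd be abandoning a real winner because I couldn't see it. Waiting longer might expose a difference, but wouldn't measure it at day five.

A tie in coverage calls for a DNA count on the same pairings. After photographing, I'll take all the mycelium inside each pathogen outline, bottom layer included, since a plug could miss patchy invasion. I'll weigh and homogenize it, extract a known fraction, and run absolute qPCR with Trichoderma-specific primers whose target has equal copy number in all four. Then I'll compare log10 copies per colony, separately for each host.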